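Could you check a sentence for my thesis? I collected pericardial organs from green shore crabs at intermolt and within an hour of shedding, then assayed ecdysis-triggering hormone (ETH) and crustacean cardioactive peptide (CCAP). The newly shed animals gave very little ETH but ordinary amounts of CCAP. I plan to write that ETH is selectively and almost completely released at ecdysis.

Hold that claim. ETH is concentrated on the anterior and posterior bars, which are easily lost from fragile, newly molted organs. Dissection alone can mimic about 95% depletion. CCAP occurs throughout, so it cannot vouch for those bars; a recovery control must share ETH's location.

Score both bars before extraction, exclude incomplete organs on anatomy alone, and report exclusions by stage. Compare intact organs from immediately before and after shedding. For unverified samples, report recovered amounts without a release percentage, and state that stage-dependent tissue loss could explain the difference.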